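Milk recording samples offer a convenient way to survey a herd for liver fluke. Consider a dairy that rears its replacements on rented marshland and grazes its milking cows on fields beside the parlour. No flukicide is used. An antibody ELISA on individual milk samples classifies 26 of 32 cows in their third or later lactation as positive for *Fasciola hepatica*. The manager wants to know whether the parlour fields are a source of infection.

These results cannot locate transmission. Milk antibodies reflect serum antibodies, and flukes surviving from heifer grazing can apparently keep many untreated cows positive for years. Obtain numerical ELISA values across lactations, plot them against age, and add coproantigen tests or egg counts. Modest, declining values with few eggs suggest persistence. Consistently high values with strong coproantigen results and several shedders suggest reinfection. Because these patterns rest on limited evidence, retest initially negative cows at housing. Conversion implicates the parlour fields only when dry-period grazing and other exposures are excluded.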